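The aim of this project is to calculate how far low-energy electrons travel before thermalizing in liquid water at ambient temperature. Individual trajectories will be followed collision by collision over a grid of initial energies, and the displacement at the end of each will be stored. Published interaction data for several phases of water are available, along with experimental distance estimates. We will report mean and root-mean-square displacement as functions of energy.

Elastic scattering below 100 eV will be built from liquid-derived mean free paths paired with their corresponding angular distributions. Cross sections will follow from σ_el = 1/(nλ_el), taking n as 33.4 nm⁻³. Polar angles will come from inverting the cumulative distribution of (dσ/dΩ)sin θ, and azimuths will be uniform. Where angular data are missing, the fallback will be liquid momentum-transfer cross sections with isotropic deflection.

Amorphous-ice data will supply vibrational losses only. Their elastic values, even when properly used isotropically, preserve direction too long and overpredict displacement, most seriously below 20 eV. Rescaling can match one energy range while missing others.

Validation will cover three regimes:

- Below 2.5 eV, the reference will be photoinjection distances.
- At 8–14 eV, it will be the radiolysis root-mean-square separation of about 7–8 nm.
- Above a few hundred eV, continuous-slowing-down ranges will give an approximate check.

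Support for this choice comes from one framework partly tuned to these benchmarks, and outside findings are mixed. The analyst should therefore repeat the checks while varying the low-energy extrapolations.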